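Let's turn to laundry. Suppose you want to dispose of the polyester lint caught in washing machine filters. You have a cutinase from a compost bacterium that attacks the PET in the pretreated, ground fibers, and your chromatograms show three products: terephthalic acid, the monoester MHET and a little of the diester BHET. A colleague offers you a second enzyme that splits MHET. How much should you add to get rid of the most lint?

Most of us would add a little, come back tomorrow and admire the cleaner terephthalic acid peak. But converting one dissolved product into another doesn't tell you how much fiber has gone. For that, add up the moles of all three products, multiply by 192.2 grams per mole, and divide by the starting mass of PET.

Now think about timing. The second enzyme can get in the cutinase's way immediately, even at a low dose. Its benefit is to remove an inhibitor, MHET, which takes time to build up. So after one day, each increase in dose may leave more lint behind, and only after about two might a moderate dose win.

Keep the cutinase fixed, then, and for every six molecules of it add zero, one, two, three or six of its partner. Measure every twelve hours for two days, longer if the curves are still approaching each other. Divide by the cutinase-only result at each time, and choose your dose at the hour you will really stop. The evidence is mixed and fibers may behave differently from powder, so verify your choice with a second series.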